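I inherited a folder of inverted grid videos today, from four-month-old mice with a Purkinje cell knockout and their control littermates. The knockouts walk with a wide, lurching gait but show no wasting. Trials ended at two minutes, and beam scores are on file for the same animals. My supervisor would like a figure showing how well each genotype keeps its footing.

I mustn't equate feet off the wire with poor footing. Controls may hang by their forelimbs many times more often, probably because they can spare the support, while ataxic mice stay attached and briefly freeze. Fall times could look identical.

Working blind, I'll count hindlimb releases with the forepaws holding as tentatively favourable, keeping them out of any error total. Pauses of roughly a second or longer will count as unfavourable. Evidence for this is slim, so I'll check within each genotype that more releases go with fewer beam missteps.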